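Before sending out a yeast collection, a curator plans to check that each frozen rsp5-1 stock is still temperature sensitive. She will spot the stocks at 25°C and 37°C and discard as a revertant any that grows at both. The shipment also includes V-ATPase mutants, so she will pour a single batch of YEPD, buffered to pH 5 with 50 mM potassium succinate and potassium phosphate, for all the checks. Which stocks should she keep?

Start from the ways a spot can grow at 37°C. A revertant grows because it has lost its temperature sensitivity. Authentic rsp5-1 also grows on this medium, which may lessen the cell's need for the ligase. Both possibilities predict growth, so her rule would discard good stocks.

Separating them requires a condition where their predictions differ. A genetic reversion persists when the buffer is removed, whereas suppression by the medium disappears. Unbuffered YEPD supplies that condition. Wild type shows that each medium supports growth in the heat, and plates at 25°C show that the inoculum was alive.

The test follows. Spot ten-fold dilutions of each stock and wild type on both media, and incubate at both temperatures for at least three days. Growth at 37°C confined to buffered plates indicates suppression, without implying normal ligase activity. Growth like wild type on unbuffered plates at 37°C makes a stock suspect.

She should keep and ship the stocks that grow at 25°C and fail at 37°C on unbuffered YEPD.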